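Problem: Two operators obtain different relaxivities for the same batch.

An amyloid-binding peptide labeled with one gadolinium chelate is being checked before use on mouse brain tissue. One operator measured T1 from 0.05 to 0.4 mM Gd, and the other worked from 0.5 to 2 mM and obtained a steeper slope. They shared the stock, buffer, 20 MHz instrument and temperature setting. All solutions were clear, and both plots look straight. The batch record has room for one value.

Likely cause: Both operators may have measured correctly. A linear fit assumes constant relaxivity, but peptide conjugates can self-associate as concentration rises, even when they are short and hydrophilic. Assemblies tumble more slowly, which can raise r1 as much as about twofold between tens of micromolar and a few millimolar. A narrow series hides the curvature, and its strongest samples pull the slope upward. Averaging the two slopes will not recover the dilute value.

Remedy:

1. Assay the stock for Gd and prepare one broad series at about 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM, stopping earlier if solubility requires it.

2. Measure T1 at a fixed temperature, with replicates of the buffer and the most dilute solutions. At the bottom of the range, a 1% error in the rates becomes roughly 5% in r1. A biased blank adds a spurious trend proportional to 1/c.

3. Work out r1 = [1/T1(sample) − 1/T1(buffer)]/c for every solution, with T1 in seconds and c in mM Gd. This is the decisive step, because it exposes what a shared slope conceals.

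4. Graph r1 against log concentration with error bars. If it is flat, use the ordinary fit and look for a dilution or measurement error in the earlier work.

5. If it rises, attach the curve to the batch record. Enter the dilute plateau and its concentration range. If the values are still falling at the dilute end, enter the lowest reliable one, with its concentration, as a probable upper bound.

6. For comparisons with other probes, multiply r1 by the Gd count per molecule and use values near the expected tissue concentration.

Confirmation: This explanation rests on relaxation data from a small set of peptides, without direct sizing. If possible, measure a concentrated sample across fields, where even a weak hump near 40 MHz supports slowly tumbling assemblies. These buffer measurements do not establish relaxivity on amyloid.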